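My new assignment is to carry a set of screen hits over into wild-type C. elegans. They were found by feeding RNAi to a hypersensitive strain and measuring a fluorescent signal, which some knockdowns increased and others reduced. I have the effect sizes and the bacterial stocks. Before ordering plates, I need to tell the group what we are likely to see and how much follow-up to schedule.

What actually changes when I leave the hypersensitive strain? Knockdown gets shallower, and some tissues, notably neurons, largely drop out. If partial loss acts differently from severe loss, or two tissues pull against each other, the net signal could swing well past baseline. Simply discounting the screen values would never predict that.

So I'll tell the group to expect plenty of faded hits and a distinct handful of inverted ones. I can't promise a rate, as little evidence exists and both explanations are conjecture.

To catch them, I need age-matched strains tested together, two-sided statistics, and log2 ratios to each strain's own empty vector. Any gene with one confidence interval entirely positive and the other entirely negative stays on my list for independent confirmation and an image check for arrest or damage.

I'll also schedule a bacterial dilution series in the hypersensitive strain. If a lower dose mimics wild type, depth is my leading explanation. If it doesn't, tissue-restricted knockdowns come next. Calling these genes positive or negative regulators can wait for mutants or rescue.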